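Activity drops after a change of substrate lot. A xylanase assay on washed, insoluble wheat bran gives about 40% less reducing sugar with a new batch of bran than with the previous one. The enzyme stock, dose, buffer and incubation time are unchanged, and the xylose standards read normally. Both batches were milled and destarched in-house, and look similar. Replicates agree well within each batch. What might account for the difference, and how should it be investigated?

The likeliest explanation is that the new bran contains less accessible arabinoxylan, through either the wheat itself or its preparation. In rough order, the candidates are:

1. Composition or particle size differs. Aleurone arabinoxylan is digested much more readily than the highly substituted material in the outer pericarp, and coarser milling or hotter drying reduces access. Sieve both batches to the same range and dry them identically.
2. More xylanase inhibitor remains. Wheat's inhibitor proteins vary between lots and can survive washing. Protease treatment, followed by boiling and thorough washing, should remove them.
3. Destarching or washing differed. Leftover starch dilutes the xylan, while residual sugars or amylase may have inflated the old readings. Check with iodine and repeat the treatment if necessary.

Start by assaying both batches side by side at equal dry weight, each with a no-enzyme blank, both as they are and after sieving. This also confirms that the enzyme has not declined. At the same time, add a buffer extract of each bran to an assay on soluble arabinoxylan. Greater inhibition by the new extract points to inhibitors, although a negative result can miss bound ones.

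If the gap persists, measure arabinose and xylose after acid hydrolysis. A real compositional difference is best handled by preparing one large, well-mixed lot and cross-calibrating it against the old one.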